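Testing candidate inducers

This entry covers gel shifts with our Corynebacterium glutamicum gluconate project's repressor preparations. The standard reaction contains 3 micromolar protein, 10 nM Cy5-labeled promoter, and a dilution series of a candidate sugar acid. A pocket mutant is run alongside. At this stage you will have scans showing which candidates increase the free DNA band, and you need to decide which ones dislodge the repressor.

Trace the freed DNA and confirm affinity in solution before recording release.

1. Quantify free DNA, complex, wells, and smear against the DNA-only lane, because lost precipitate otherwise goes unnoticed.
2. Check that complex falls as free DNA rises. Preventing precipitation also frees DNA, and equally requires the pocket.
3. Spin samples to remove aggregates. Reduce protein if losses are large, since they distort concentrations.
4. Fit solution Kd values with buffer, saturating candidate, and a nonbinding analogue. Require weakening clearly beyond replicate error and the analogue's effect, because small shifts can be nonspecific.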